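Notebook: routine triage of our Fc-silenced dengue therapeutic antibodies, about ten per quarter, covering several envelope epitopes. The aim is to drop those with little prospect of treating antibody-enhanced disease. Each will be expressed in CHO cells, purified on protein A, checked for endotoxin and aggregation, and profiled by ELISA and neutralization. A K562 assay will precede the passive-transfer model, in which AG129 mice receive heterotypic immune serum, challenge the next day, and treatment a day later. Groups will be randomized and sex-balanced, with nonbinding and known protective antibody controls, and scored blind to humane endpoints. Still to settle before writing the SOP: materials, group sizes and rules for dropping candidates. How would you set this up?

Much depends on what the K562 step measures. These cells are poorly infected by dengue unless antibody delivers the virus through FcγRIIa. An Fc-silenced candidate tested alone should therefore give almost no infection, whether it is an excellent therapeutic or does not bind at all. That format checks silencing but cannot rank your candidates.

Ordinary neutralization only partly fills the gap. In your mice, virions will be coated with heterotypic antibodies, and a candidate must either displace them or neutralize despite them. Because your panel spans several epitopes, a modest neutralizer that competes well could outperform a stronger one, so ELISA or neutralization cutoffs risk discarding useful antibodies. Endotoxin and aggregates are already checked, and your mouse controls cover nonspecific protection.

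Among the unsettled materials, which could change who passes? The enhancing serum stands out, because it is the candidate's competitor. Raising it in mice would be easy and reproducible, but patients carry human antibodies, and the two species distribute their responses differently across the virion. An antibody that cannot displace or neutralize through one mixture may succeed against the other. Mouse serum therefore risks rejecting useful candidates, perhaps a whole epitope class. Larger groups and blinding would only make that wrong answer more precise. Human serum is no proof of clinical benefit, but failure against it is a more relevant reason to abandon an antibody.

Write the SOP around convalescent human sera from at least two donors, each with a primary infection by a serotype other than your challenge. Pilot each separately to find a dose that makes an otherwise sublethal challenge reach humane endpoints while nonimmune human serum does not. Use the same sera, at peak enhancing dilution, to rank candidates by suppression in K562 cells. Eight to ten mice per group should reveal large survival effects. Drop a candidate only when it fails across the human sera in runs where the nonbinding group succumbs and the protective control rescues, and never on a mouse-serum result alone.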